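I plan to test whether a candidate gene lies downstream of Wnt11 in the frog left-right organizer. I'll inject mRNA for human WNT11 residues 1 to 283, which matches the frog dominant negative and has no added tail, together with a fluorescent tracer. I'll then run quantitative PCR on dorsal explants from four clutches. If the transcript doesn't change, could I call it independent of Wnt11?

A negative result depends on the inhibitor having worked, and your evidence for that belongs to another protein. A fragment doesn't inherit its relative's performance by ending at the matching residue. It may be present at a much lower level, even when every residue in it is native.

That is true of your construct. Human WNT11 stopped at 283 builds up poorly in frog embryos and does less than the frog reagent. Instability is the probable reason, though that hasn't been shown directly. Enough signalling could remain to sustain a real target, and you would discard your candidate wrongly. Agreement among four clutches wouldn't help, since all four would have received the same weak reagent.

The most effective stopping point can differ between orthologs. Human WNT11 inhibits better when it ends at 271, without the conserved cysteine, while the equivalent 12-residue deletion makes frog Wnt11b worse. So compare 271, 283 and any nearby ends you can afford before doing the PCR. Use equal mRNA doses in siblings, with full-length WNT11 and the established frog inhibitor as benchmarks. Detect the human forms through one shared epitope, divide by the loading control, and compare with full length. Then classify pitx2c as left, right, bilateral or absent. You want increased absence, because bilateral expression is typical of excess ligand and gastrulation defects occur either way. Test your candidate with an abundant truncation that gives this pattern, after checking that it also lowers nodal1.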